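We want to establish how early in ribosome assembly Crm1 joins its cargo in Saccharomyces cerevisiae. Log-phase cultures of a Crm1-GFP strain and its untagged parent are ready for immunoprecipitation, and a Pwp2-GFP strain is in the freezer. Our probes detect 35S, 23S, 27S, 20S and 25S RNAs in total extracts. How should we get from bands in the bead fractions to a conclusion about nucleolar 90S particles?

An RNA reaches the blot only if its particle was bound to Crm1, the bait was captured, and the association survived handling. Approximately:

Signal above background = RNA abundance × fraction bound × bait capture × fraction surviving.

Inputs measure abundance, and a western blot measures capture. Neither distinguishes absent binding from failed survival. For Crm1, standard Tris/acetate/magnesium/Triton buffer can push survival to undetectable levels for every pre-ribosome, although assembly factors purify well in it.

Known cargoes resolve the ambiguity. Crm1 binds pre-40S and pre-60S particles, so recovering bait without them makes a blank 35S lane uninterpretable. The procedure must therefore secure survival first.

1. Make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, plus protease inhibitors. EDTA does not prevent recovery, and no added Ran is required.
2. Chill cultures for five minutes with 0.1 mg/ml cycloheximide. Lyse in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide.
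3. Combine 250 µl of cleared extract (15 A260 units) with 500 µl of phosphate buffer containing RNase inhibitor and 0.3% NP-40 Alternative, giving 0.2% final.
4. Incubate with 25 µl of anti-GFP beads for two hours at 4°C, then wash four times in phosphate buffer with 0.2% NP-40.
5. Measure capture on one fifth of the beads and extract RNA from the remainder. Expect 35S, 27S, 20S and 25S above untagged levels.
6. Exclude indiscriminate sticking with Pwp2, which should bring down 35S and 23S without 20S, 27S or 25S.
7. Confirm by blotting for Crm1 in Pwp2 purified from 80–90S sucrose fractions versus light fractions. Keep magnesium in the gradient, since coprecipitation in EDTA does not establish intact particles.

The buffer choice rests on sparse, qualitative evidence, and preservation of Ran-GTP is an untested explanation. Adopt the entire formulation, and verify it against the standard one using a divided extract.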